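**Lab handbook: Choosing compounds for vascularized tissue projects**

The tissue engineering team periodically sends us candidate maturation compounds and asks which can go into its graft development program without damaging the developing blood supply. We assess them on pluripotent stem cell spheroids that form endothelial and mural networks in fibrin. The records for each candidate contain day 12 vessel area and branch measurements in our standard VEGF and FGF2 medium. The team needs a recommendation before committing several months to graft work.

The usual approach is to approve whatever leaves vessels intact in standard medium, but that can pass compounds that damage unsupplemented networks. BMP inhibition, for example, leaves less vessel area in basal medium.

1. Confirm that the line forms networks without supplements and sprouts outward more with them. The factors should alter how vessels arise more than their final amount.
2. Retest each candidate on days 2–12 with and without 50 ng/mL VEGF plus 20 ng/mL FGF2. This step matters most, because vessels can vanish in one medium and persist in the other.
3. Run both media on one plate with separate vehicle controls, so that plate and medium effects are not attributed to compounds.
4. Score sheets and rounded cells alongside area and branching, since endothelial signal can survive without vessels.
5. Flag damage in either medium, because the graft could resemble either. Confirm differences with a compound-by-medium interaction test across independent differentiations.
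6. Recommend candidates that spare both networks, then verify them in a small graft pilot. The assay's evidence base is narrow and does not establish graft performance.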